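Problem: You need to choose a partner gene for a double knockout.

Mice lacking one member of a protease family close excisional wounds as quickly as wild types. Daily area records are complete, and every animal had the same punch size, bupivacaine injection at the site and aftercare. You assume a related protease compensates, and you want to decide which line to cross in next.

Action: Establish that there is something to compensate for before breeding. Shared bupivacaine treatment can hold back early healing for days, flattening a true genotype difference while leaving final closure unchanged. Not every laboratory sees slowing, so verify it locally.

Run both genotypes with randomly assigned saline or bupivacaine in one cohort, providing uniform alternative analgesia under veterinary guidance. Integrate each mouse's baseline-normalised wound area over days 0–5, then estimate the genotype-by-treatment interaction and its confidence interval. If bupivacaine delays wild types and shrinks the gap, pursue the single knockout's deficit first.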